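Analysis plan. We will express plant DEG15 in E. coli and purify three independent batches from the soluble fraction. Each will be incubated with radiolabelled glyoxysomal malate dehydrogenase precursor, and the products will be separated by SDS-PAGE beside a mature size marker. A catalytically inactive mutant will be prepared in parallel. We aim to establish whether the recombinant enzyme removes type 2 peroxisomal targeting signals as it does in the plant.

Malate dehydrogenase precursor has such a susceptible junction that unrelated proteases, and DEG15 acting as a general protease, also produce the mature band. That band will therefore count only as evidence of proteolysis. We will add thiolase and glyoxysomal citrate synthase precursors, incubating each with fresh enzyme at 30°C for three hours and overnight. A batch passes only if both yield discrete mature-sized products absent from buffer-only and inactive-mutant reactions. All batches may fail, even with calcium and calmodulin. Because these conditions are unvalidated, we will check them with plant-derived DEG15 dimer if available.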